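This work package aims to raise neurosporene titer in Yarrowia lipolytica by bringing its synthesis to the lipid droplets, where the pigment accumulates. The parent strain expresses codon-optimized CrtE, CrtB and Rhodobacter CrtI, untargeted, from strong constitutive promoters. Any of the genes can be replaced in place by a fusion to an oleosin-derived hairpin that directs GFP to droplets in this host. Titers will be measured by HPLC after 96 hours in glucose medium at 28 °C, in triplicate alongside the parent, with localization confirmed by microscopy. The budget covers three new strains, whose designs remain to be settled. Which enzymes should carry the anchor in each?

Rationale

The choice depends on where each intermediate resides once it is made. CrtE uses farnesyl and isopentenyl diphosphates, charged molecules supplied in the cytosol, and releases geranylgeranyl diphosphate, which associates with membranes but can still move through water. Anchoring CrtE therefore offers little improvement in substrate access. It might reduce losses of its product to phosphatases and protein prenylation, but only if CrtB is nearby.

The situation changes at CrtB, which removes the diphosphates and produces phytoene. This hydrocarbon cannot readily cross the cytosol. It will remain in the membrane where it forms or pass from the endoplasmic reticulum into droplets. Anchoring CrtB without CrtI could thus deposit phytoene directly into storage while much of the desaturase sits on other membranes, lowering titer despite correct localization. That risk argues against spending a strain on CrtB alone or on CrtE with CrtB. Anchored CrtI, by contrast, could recover phytoene that already reaches droplets in the parent.

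Whether CrtI works well there is less certain. It needs its flavin reoxidized, and acceptor supply at the droplet surface is unknown. However, both oxygen and ubiquinone dissolve in lipid, so this does not justify excluding it. The GFP result also establishes only targeting, leaving open whether a tethered enzyme remains active. A strain carrying just the CrtI fusion would expose such a penalty. Droplet availability is a smaller concern, since this yeast forms droplets during growth on glucose and the hairpin can reside in the reticulum until they bud.

The three strains will therefore carry the anchor on CrtI alone, on CrtB and CrtI, and on all three enzymes, so that each differs from its predecessor by one fusion. The double fusion is expected, with moderate confidence, to capture most of any gain. Phytoene will be quantified near 286 nm in the same HPLC runs, because this colorless intermediate would otherwise go unseen and stalled desaturation could be mistaken for poor precursor supply.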